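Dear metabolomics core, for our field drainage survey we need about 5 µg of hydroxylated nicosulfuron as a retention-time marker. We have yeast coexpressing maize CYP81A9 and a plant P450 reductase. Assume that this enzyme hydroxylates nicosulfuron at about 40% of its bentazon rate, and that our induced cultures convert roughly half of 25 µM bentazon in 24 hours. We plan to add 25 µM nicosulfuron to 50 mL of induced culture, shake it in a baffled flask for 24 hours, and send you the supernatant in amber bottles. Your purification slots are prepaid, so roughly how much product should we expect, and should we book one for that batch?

Fifty millilitres at 25 µM holds 1.25 µmol. Scaling the bentazon conversion by 40% gives about 20%, and at roughly 426 g/mol that is a little over 100 µg of product. A twentyfold margin looks comfortable, but I have just multiplied an enzyme's relative rate by a whole culture's performance. That only works if both herbicides reach similar concentrations inside the yeast.

Following each from the medium to the enzyme, I doubt that they do. Bentazon is a small weak acid, about 240 g/mol, whose fairly lipophilic neutral form can cross the membrane from acidic medium and become trapped in the cytosol. Nicosulfuron is also a weak acid, but weighs 410 and is far more polar even when uncharged. Its passive entry could be a hundred or more times slower, and yeast efflux pumps could hold the internal concentration lower still. Good bentazon conversion would reveal none of this. With half lost in purification, I need about 2% conversion, so a tenfold penalty uses up the whole margin.

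The other differences trouble me less. Nicosulfuron targets acetolactate synthase, which yeast has, but an already induced culture needs little further growth. Sulfonylureas hydrolyse in acid, although a day in moderately acidic medium should cost only a fraction. The baffled flask supplies oxygen, and amber bottles cover light. None of these is as likely to remove nearly all the yield as poor access, which taking the enzyme out of the cell would bypass.

I wouldn't book a slot for that batch. My planning estimate is a few micrograms at most, possibly none, despite the nominal 100 µg. Poor uptake is an unmeasured risk, and I am only moderately confident it will cost that much. I would make the marker with microsomes from the induced yeast and an NADPH-regenerating system, and use the slot for that reaction.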